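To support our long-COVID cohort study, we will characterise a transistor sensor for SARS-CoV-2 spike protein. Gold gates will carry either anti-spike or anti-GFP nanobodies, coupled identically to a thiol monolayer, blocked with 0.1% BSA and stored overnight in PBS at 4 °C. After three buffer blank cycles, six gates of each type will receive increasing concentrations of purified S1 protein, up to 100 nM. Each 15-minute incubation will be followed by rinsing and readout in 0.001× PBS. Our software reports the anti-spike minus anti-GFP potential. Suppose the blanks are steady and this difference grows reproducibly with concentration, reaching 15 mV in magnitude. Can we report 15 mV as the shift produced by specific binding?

I need the subtraction to remove everything except recognition of S1. Drift is the first candidate, since concentration rises with elapsed time and thiol layers can reorganise or lose BSA during rinsing. But the blanks are steady, and both gate types share their chemistry, storage and handling, so ageing should largely cancel. The same goes for small salt or pH variations in the weakly buffered readout solution.

Is a binding signal physically reasonable? The Debye length in 0.001× PBS is about 24 nm, enough to sense protein held by a nanobody a few nanometres long. Dissociation during rinsing would tend to shrink the signal, so I have no reason to suspect that it creates one.

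That leaves nonspecific adsorption, which buffer blanks cannot test. An irrelevant nanobody is the right control, but identical coupling does not give two proteins identical charge or stickiness. If the reference barely responds, that mismatch hardly matters. If it responds strongly, my number depends on how well the backgrounds match. The software output hides this distinction: shifts of 16 and 1 mV give 15 mV, but so do 5 and −10 mV, or zero and −15 mV. In the last case, I would be crediting anti-spike binding with something happening on the control. Such adsorption could also grow with concentration and repeat across six gates.

I can resolve this without a new experiment, provided the individual channels are saved, by plotting each gate type against its own blank baseline. If the anti-spike gates carry the response and the reference shift is small, I would report 15 mV as the reference-corrected specific shift under these readout conditions. From the difference alone, I risk assigning a reference response to specific binding, so I would hold that wording until I had seen the two traces.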